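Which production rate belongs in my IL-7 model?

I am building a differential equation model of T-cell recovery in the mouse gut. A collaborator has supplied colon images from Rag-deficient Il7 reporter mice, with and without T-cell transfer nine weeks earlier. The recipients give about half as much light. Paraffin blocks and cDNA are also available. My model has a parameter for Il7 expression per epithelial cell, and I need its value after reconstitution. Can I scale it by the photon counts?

Halving that parameter could give your feedback term the wrong sign, because it would assign a loss of cells to reduced expression in each cell.

Without T cells, surplus IL-7 expands the epithelium that produces it. Transferred cells consume the surplus, so the epithelium recedes and light falls. They also apparently release Il7 from receptor-dependent repression, so Il7/β-actin can rise. That ratio barely registers the shrinkage, since lost epithelium removes both transcripts.

Give the model separate variables for producer number and expression, then constrain them as follows.

1. Section the blocks and measure crypt height, producers per crypt and the Ki67-positive fraction. Estimate the fold change in producer number.
2. Run Il7/β-actin on the cDNA, anticipating a modest increase.
3. Calculate per-cell fold change as light fold change divided by producer fold change, using excised colons from week nine. If producers hypothetically fell to 0.4 of control, you would get 0.5 ÷ 0.4 = 1.25. Use this rough value only if qPCR agrees in direction.
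4. Before fitting feedback, request Rag-deficient hosts that also lack the IL-7 receptor. They should show no hyperplasia and high Il7 mRNA unaffected by transfer, marking the level that other recipients approach.
5. Justify the consumption term with receptor-deficient T cells, which should preserve hyperplasia despite verified engraftment. Mice bearing only naive T cells of irrelevant specificity should look reconstituted, which argues against needing an inflammatory induction term.

Laboratories disagree about this response and the imaging evidence is thin, so let your collaborator's measurements decide its sign and size. The reasoning may fail with substantial leukocyte RNA from colitis or selective loss of a rare producer population. Fit small intestine and microbiota-depleted mice separately, since effects should be weaker. Finally, label feedback as inferred. A transcription rate needs nascent RNA from sorted producers, and available protein needs its own measurement.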